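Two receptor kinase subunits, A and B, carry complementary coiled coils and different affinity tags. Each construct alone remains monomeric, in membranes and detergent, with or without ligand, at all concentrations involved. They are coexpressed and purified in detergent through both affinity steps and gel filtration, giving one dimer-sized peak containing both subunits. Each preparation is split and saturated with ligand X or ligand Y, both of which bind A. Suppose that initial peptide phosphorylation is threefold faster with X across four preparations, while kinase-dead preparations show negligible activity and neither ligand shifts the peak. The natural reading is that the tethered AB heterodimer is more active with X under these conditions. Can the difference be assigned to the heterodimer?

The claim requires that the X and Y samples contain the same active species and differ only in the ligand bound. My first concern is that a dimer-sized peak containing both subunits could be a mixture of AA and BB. The two affinity steps enrich for particles carrying both tags, but enrichment does not guarantee purity, and dimers of similar size can share a gel filtration peak. What settles the matter is whether a homodimer can form at all. Each construct alone stays monomeric in membranes and detergent, with or without ligand, at every concentration involved. There is therefore no source of AA or BB during expression, during purification or after X or Y is added, and the dimer is AB.

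The ligands could still alter that complex by clustering it or pulling it apart. Neither shifts the peak, which argues against both stable larger assemblies and appreciable dissociation.

That leaves the assay. Splitting each preparation gives both ligands the same enzyme, saturation removes unequal occupancy, and initial rates limit the influence of substrate depletion. A contaminating kinase should also show up in the kinase-dead preparations, where activity is negligible. Agreement across four preparations makes a handling accident unlikely.

I would assign the difference to the heterodimer without further controls. An untethered receptor in a cell might behave differently, but under these conditions tethered AB phosphorylates the peptide about threefold faster with X than with Y.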